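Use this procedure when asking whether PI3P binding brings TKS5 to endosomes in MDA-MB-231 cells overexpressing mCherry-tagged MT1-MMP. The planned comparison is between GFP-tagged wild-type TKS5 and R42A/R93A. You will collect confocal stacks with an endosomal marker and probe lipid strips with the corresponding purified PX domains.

The usual approach reads the double mutant's lost recruitment as lost lipid binding, but this mutant also loses MT1-MMP association.

1. Add both single mutants to strips and imaging, because this is what separates the functions. R42A loses strip binding with only slightly reduced recruitment. R93A largely retains strip binding but is not recruited.
2. Co-immunoprecipitate each variant with MT1-MMP, as full-length protein and isolated domain, to track the second function. R42A preserves association, whereas R93A breaks it.
3. Quantify segmented endosomes at comparable GFP and mCherry levels, because scoring by eye can miss R42A's small loss.
4. Give wild-type cells 6 µM SAR405 or vehicle for 15 minutes to test PI3P independently. Endosomal signal drops, while the PI(3,4)P2-dependent signal at invadopodia persists as a control.
5. Test tail-deleted MT1-MMP in cells without endogenous MT1-MMP, which otherwise disguises a complete requirement as a slight one.

The lipid's share at endogenous expression is not established. When these tests agree, report that recruitment in overexpressing cells requires the MT1-MMP tail and that PI3P contributes.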